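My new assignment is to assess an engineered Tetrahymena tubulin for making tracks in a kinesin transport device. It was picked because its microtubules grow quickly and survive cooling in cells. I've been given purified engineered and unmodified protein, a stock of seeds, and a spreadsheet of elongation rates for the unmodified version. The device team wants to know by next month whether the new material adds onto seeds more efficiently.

The traits we picked it for could also make it assemble in solution. If I simply copy the spreadsheet's concentrations, I might see poor seeded growth and reject a useful protein.

I need to locate its own working range. After confirming the unmodified range, I'll take the engineered protein alone through successive dilutions, continuing well past the point where unmodified tubulin does nothing. I won't choose loadings from the spreadsheet's fitted critical concentration, since that extrapolation can fall far below usable growth.

With several measurable concentrations, I can fit speed as v = kC − b. Separate ranges are acceptable because comparing the slopes, k, compares apparent on-rates.

What if no dilution gives growth? Then I'll mix the proteins 1:1 and compare with unmodified tubulin at the same totals. The unmodified share must be too low to grow by itself, which I'll check in its own chamber. Growth would then show that the engineered protein contributes. That rescue is barely tested even in yeast, so I'd repeat it and tell the team that the numbers apply only to that mixture.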